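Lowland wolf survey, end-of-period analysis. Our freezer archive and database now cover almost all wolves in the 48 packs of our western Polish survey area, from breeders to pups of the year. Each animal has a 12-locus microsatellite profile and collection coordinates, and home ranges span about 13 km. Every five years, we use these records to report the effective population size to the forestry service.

1. Thin parent-offspring and full-sibling pairs only within 13 km, because that targets families still sharing a territory.
2. Estimate sibship Ne in COLONY without widening that limit for safety. Going to 25 km can erase around two-fifths of the estimate in a near-census, even though theory predicts a gain.
3. Rerun at 8, 18 and 25 km as a check, logging estimates and sample sizes, since this reversal is not widely confirmed.
4. Favour the distance that follows pack number across periods, currently 48, because pack number approximates demographic Ne in European wolves.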